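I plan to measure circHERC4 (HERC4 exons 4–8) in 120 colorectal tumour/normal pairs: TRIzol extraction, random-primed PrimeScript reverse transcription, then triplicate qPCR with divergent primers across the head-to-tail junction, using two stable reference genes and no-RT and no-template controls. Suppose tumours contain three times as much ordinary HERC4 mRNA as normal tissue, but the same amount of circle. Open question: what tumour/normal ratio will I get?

If you got a falsely raised ratio despite clean controls, the likeliest source would be linear HERC4 RNA producing a junction-like signal. Reverse transcriptase can switch templates, or divergent primers can misprime on linear cDNA. Both depend on reverse transcription, so your no-RT and no-template wells would stay blank, and the reference genes wouldn't reveal either.

The artefact would have to be substantial, though. With three times as much linear RNA in tumours, it would need to supply a quarter of the normal tissue signal to push the ratio to 1.5. A 1% contribution would give only 1.02. Divergent primers point away from each other on linear cDNA, and switching that joins the right exons is generally rare, so a large contribution is unlikely unless the circle is barely detectable. Reverse transcription can also run around a circle repeatedly, but that should affect both tissues alike and cancel.

You should get a tumour/normal ratio of about 1. Random priming copies the circle, your primers select its junction, and you normalize to stable genes, so the threefold rise in ordinary HERC4 mRNA doesn't enter the calculation.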